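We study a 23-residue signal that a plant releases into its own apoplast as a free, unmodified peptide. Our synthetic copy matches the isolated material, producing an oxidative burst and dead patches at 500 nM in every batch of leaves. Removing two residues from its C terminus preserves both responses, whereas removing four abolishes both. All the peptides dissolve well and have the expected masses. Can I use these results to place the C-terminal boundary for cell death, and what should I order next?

Yes, you can read the series in the ordinary way. A nonlethal peptide is suspect when it has been cut from a larger elicitor and the free format has never been shown to kill. Such a fragment may trigger an oxidative burst yet need a carrier, such as His-tagged maltose-binding protein, to cause death. Your signal is naturally free, and both its synthetic copy and a shortened version kill. You have no need to switch to fusions.

Order the peptide lacking three C-terminal residues, with the same purity and terminal chemistry as the others. Infiltrate it at 500 nM alongside the parent, both existing truncations and buffer. Follow the patches from day two to day five in three independent experiments. If it kills, the boundary is residue 20. If it resembles buffer while the longer peptides kill, the boundary is residue 21.

Then trim the N terminus similarly and test the doubly shortened candidate. State that your boundaries apply to cell death caused by free peptides at 500 nM.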